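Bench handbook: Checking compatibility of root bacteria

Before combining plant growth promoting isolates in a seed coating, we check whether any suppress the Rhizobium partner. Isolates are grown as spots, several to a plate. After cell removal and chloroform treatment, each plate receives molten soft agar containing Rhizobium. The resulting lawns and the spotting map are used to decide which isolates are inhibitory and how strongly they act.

Readily diffusing inhibitors give ordinary halos. A peptide that enters agar poorly may instead be carried over the surface by the pour, so real inhibition can appear as streaks or patches far from its source. The evidence comes from a few Bacteroides peptides, and step 5 checks whether it holds for our strains.

1. Outline every spot on the dish before removing cells. Pour in a consistent way without needless swirling, and draw an arrow showing where the agar landed and ran. You will need these marks to interpret trails.
2. Read the entire lawn. Log clearing over footprints, streaks joined to them, and separate patches under different headings. Demanding a circle or a minimum width loses producers whose activity resembles damaged agar or phage plaques.
3. Follow trails back toward possible sources. Write "unresolved" for any isolate whose footprint is overlapped by a stray streak or patch. Never award a patch to the closest spot, since its material may have come from across the dish.
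4. Repeat with one candidate per plate, plus a plate with no producer. This is the decisive step, because it leaves only one possible source and no spacing is known to be safe. When the origin is uncertain, repeat every isolate from the shared plate. Inhibition must recur, but its outline need not.
5. Pour replicates from different sides. Streaks that follow the flow support displacement. Comparable holes on the producer-free plates point to bad overlays. Where a candidate gene is known and genetics is practical, confirm that deletion reduces inhibition and complementation restores it.
6. Report irregular clearing as present or absent, because its area partly reflects the pour. To compare strength, place about 5 µl of each serial dilution of the peptide on an overlay that has already set, or titrate in broth. Run the solvent too, as even mild acid can suppress growth.

Keep candidates that inhibit their own lawn, since peptide producers can do this. Do not call an inhibitor a peptide from shape alone.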